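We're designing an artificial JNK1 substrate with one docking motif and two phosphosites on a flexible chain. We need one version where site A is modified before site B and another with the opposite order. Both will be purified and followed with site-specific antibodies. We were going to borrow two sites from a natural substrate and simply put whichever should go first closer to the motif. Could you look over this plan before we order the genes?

Borrowed sites may bring their speeds with them. In purified c-JUN, local sequence counts for more than distance from the docking motif, although sites upstream of it are strongly suppressed. Put both of yours downstream.

The picture isn't consistent across labs, so first time the phosphorylation of your draft and of a copy with the two segments transposed, validating the antibodies on each. An order tied to position calls for tuning spacing, and an intermediate one calls for varying both spacing and sequence.

If the order is tied to sequence, try giving the sites identical flanks, with serine at the early site and threonine at the late one, since JNK1 seems to favour serine. Exchange only those acceptors for the reverse version. Follow these by NMR, as antibodies may confuse matched sites.

Is that sure to work? No. The design is unproven, and spacing could start to matter once the flanks match. Order the draft and transposed copy now, and accept each later version only after its own time course.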